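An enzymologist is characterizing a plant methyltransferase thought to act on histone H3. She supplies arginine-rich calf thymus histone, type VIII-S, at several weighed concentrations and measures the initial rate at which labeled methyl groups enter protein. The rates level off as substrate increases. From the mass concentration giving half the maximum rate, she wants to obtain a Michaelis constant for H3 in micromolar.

Begin with what was weighed. Core histones co-purify, and both H3 and H4 are arginine-rich, so the total concentration C, in mg/L, covers several proteins. One with mass fraction f contributes fC. Since mg/L divided by kDa gives µM, its molarity is

c = fC/M,

where M is 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B.

The obvious conversion, C/15.3, sets f to one and therefore overstates H3 by 1/f. That error is probably large, because H4 and H2 variants are expected to dominate this preparation.

Support for that expectation is narrow, so f must come from her own lot. She should use tryptic LC-MS/MS, merging variants into families and counting shared peptides once. Because H3 fragments can be too short to detect, she should corroborate f by 15% SDS-PAGE against purified standards.

Even the correct f cannot assign the rate to H3, since other histones might accept label or inhibit the enzyme. She should report this curve in mg/L of mixed core histones, cite the lot, and determine the constant using recombinant H3.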